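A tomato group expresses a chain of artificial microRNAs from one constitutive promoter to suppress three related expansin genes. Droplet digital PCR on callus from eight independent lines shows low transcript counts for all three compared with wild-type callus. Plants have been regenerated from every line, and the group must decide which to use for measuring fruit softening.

**Question 1. Do these precise counts identify the best lines?**

No, they describe only callus. Even with constitutive silencing, a target could escape or surpass wild type in fruit, where the family is regulated differently. A more precise instrument cannot correct that. Support for such shifts comes from a few fungi, so fruit measurements must settle it here.

**Question 2. What should be measured before choosing?**

Use wild-type fruit to find stages spanning each gene's induction. Sample those stages from every line, wild type and empty-vector controls, using at least three plants each. Count every target and untargeted relative separately. Divide target copies by the geometric mean of stable reference counts, then divide by that ratio in wild-type fruit of the same stage. Choose lines gene by gene, noting abundance, because pooling can disguise an increase.

**Question 3. Suppose softening is normal, but one target remains high in every line. Are these expansins dispensable?**

That does not follow, since the remaining gene might suffice. Rebuild the cassette or discuss only the suppressed genes, confirming their knockdown in the tested fruit of several independent lines.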